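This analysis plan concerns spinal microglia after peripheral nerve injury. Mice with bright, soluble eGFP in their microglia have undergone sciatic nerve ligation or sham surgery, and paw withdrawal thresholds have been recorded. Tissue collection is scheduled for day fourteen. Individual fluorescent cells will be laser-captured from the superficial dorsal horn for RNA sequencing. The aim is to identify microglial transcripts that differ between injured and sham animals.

**Preparation.** Cords will be preserved unfixed in sucrose, because direct freezing usually weakens the signal used to select cells and aldehydes compromise RNA recovery. Each mouse will receive 20 ml of PBS and then 20 ml of 20% sucrose in PBS by perfusion. Cords will spend the night in cold 30% sucrose before freezing in isopentane at −40 °C. Sections of 8 µm will pass through 70%, 95% and two 100% ethanols (one minute each), two xylenes (five minutes each) and vacuum drying (at least one hour). Capture will finish within three hours.

**Feasibility.** Support for this preparation is limited to brain. A spare cord must therefore show identifiable cells after drying and an RNA integrity number above 8 in residual tissue. Fixation will be considered only if that check fails.

**Analysis.** About 400 cells per mouse will form one ultra-low-input poly(A) library, without crosslink reversal. Before comparing groups, we will assess housekeeping-normalized microglial, neuronal, astrocyte, oligodendrocyte, macrophage and monocyte markers against whole cord. Leading genes will require in situ confirmation, since neighbouring processes are also collected.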